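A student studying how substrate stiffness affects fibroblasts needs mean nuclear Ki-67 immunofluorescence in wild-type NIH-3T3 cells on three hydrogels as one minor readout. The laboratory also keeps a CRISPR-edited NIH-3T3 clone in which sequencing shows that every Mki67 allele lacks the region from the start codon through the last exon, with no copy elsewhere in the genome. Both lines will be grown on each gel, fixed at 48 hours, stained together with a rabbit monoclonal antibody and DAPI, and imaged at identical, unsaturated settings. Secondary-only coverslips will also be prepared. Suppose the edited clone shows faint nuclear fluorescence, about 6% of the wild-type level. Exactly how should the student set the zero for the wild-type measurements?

What matters is what the residual 6% can physically be. A small CRISPR indel can leave a truncated or exon-skipped protein that an antibody still recognises, in which case subtraction would remove real signal. Here the entire coding region is absent from every allele, with no copy elsewhere, and any inherited protein would have been degraded or diluted away during clonal expansion. The remaining fluorescence is therefore some mixture of camera offset, autofluorescence and off-target antibody binding.

Secondary-only coverslips capture most of those contributions but omit nonspecific binding by the primary. The edited cells capture all of them, in the same compartment and under the same staining conditions. Subtracting both would count the shared background twice. Dim wild-type nuclei would be a poorer reference, since they may contain genuine Ki-67.

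The clone could differ somewhat in nuclear shape or in the abundance of a cross-reacting protein, but the possible effect is small. Even a one-third mismatch in background would move the zero by only 2% of the wild-type signal. That does not justify additional clones or antibodies for a minor readout.

Stiffness could alter nuclear flattening, and the gels could differ in fluorescence or antibody retention. Growing both lines on every gel already handles this, provided the backgrounds are kept separate. Identical, unsaturated imaging makes the subtraction valid, and DAPI allows nuclei to be outlined regardless of Ki-67 brightness.

Set zero as the edited clone's mean nuclear fluorescence on the matching hydrogel in the same staining run. Measure both lines with the same DAPI-based masking procedure, and subtract that mean from each wild-type nuclear value, retaining any negative results in the average. The secondary-only coverslips serve as a staining check and need no separate subtraction. I am confident this is sufficient.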